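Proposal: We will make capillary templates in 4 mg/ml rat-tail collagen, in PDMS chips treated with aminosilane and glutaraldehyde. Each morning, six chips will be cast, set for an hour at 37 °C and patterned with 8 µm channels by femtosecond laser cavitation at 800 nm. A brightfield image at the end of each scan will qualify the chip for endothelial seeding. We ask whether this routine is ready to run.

Review: The plan opens a cavity in a material that has only just solidified, and inspects it while something temporary is still holding it open. A material can be solid enough to handle yet unable to keep a hollow once that support goes, probably because its network is still incompletely linked.

Here the support is the laser's bubble, which lasts from tens of seconds to two hours. In freshly set collagen the channel closes as the bubble collapses. The brightfield image will therefore tend to pass chips that have no lumen by the time the cells arrive, and the failure may be blamed on seeding.

Collagen that has set is not necessarily ready for cavitation, so I request a two-day routine. Cast and set the gels, keep them hydrated for about 24 hours, and only then calibrate the dose and write. At that age, this collagen holds perfusable channels about 8 µm wide. Qualify each chip after its bubbles have cleared, by measuring cross-sections with confocal reflectance and perfusing 0.5 µm fluorescent beads before any cells are added.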